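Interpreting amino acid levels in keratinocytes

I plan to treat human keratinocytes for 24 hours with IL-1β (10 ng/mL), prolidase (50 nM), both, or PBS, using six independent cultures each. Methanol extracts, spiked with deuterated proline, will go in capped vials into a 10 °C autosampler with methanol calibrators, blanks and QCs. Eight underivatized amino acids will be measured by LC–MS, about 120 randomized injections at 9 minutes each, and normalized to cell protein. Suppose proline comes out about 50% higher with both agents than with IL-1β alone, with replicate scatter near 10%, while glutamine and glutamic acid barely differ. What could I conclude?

My queue is 120 injections at 9 minutes each, or 18 hours, so I first wonder whether the extracts change while waiting. Methanol is volatile, but a 50% rise would require losing a third of the solvent selectively from one group. Capped vials at 10 °C should lose a few percent at most, as a rough estimate, and deuterated proline cancels that anyway. Glutamine can cyclize, but in cold methanol I expect little loss overnight, and randomization spreads it across groups.

Could the enzyme itself distort the measurement? Prolidase at 50 nM is roughly 3–5 µg/mL. Even complete digestion would release only about 1–2 µM proline into the medium, against intracellular pools of hundreds of micromolar or more. Any enzyme left on the cells would add little to perhaps a hundred micrograms of cell protein.

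I also consider ion suppression. Proline has a nearly co-eluting labelled standard, so its ratio is well protected. Glutamine and glutamate are less well corrected, but similar extracts should preserve comparisons between groups.

With 10% scatter and six cultures, the ratio has a standard error of roughly 6%, far below the effect. I would conclude that adding prolidase raises free proline per unit protein by about half in IL-1β-treated keratinocytes, without a comparable change in glutamine or glutamate pools. The prolidase-only and PBS groups will tell me whether that depends on IL-1β. Pool sizes alone cannot tell me whether the extra proline comes from dipeptide cleavage, uptake, synthesis or reduced use.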